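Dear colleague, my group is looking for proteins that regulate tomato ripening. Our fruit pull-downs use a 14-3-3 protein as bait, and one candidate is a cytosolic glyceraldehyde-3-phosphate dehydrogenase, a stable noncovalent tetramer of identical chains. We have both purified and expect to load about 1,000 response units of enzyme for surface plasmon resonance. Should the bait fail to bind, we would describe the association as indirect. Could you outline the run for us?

Add a brief pH pulse and a controlled retest before calling any negative result indirect. With commercial glutathione S-transferase on a chip, such a pulse halves the immobilized signal and reveals otherwise undetected binding to truncated prostacyclin synthase. I cannot promise that this extends to your enzyme, but if it does, testing only the tetramer would misclassify a direct partner.

First, amine-couple your enzyme next to a channel carrying an unrelated dimer. Try gentle activation and low density so that most molecules attach through a single chain, and write down both levels.

Second, inject the bait at up to 25 µM, with separate injections of an unrelated protein. Use no acidic regeneration yet. If the bait binds now, analyze it normally.

Third, if it does not, pulse both channels and return to running buffer. Although these conditions have not been validated, I would begin with 10 mM glycine at pH 3 for 30–60 seconds, stepping toward pH 2 only as required.

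Fourth, check what remains. A singly attached protein with n identical chains should keep 1/n of its signal, so your 1,000 units should fall to about 250 and the control dimer should halve. Without those drops, the test is unresolved, and you should change the coupling or pulse and repeat.

Fifth, inject bait at 0.1–1 µM, going higher if needed, and run the unrelated protein at identical concentrations. If the bait binds the control dimer comparably, or the unrelated protein gains comparable binding, treat the response as nonspecific. If nothing binds, move the hit down your list without deleting it, because a damaged subunit would look like an indirect partner.

Finally, if only your pair gains concentration-dependent binding, hold the hit provisionally and prepare a monomer without acid, such as a mutant with verified folding. A negative result leaves the hit unconfirmed, since the mutation could disturb the site. If that monomer binds specifically, report it as a direct partner of your bait in vitro.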